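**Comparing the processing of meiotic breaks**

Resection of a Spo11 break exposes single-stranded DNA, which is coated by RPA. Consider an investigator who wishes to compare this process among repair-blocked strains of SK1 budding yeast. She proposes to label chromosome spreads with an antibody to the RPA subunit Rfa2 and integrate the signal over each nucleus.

Her total will include more than foci and short tracks. In SK1 dmc1Δ rad51Δ nuclei at 4 h, Rfa2 also gathers into large clumps in DAPI-poor regions, more often when Red1 is scarce. Clumps are also frequent in rad50S mutants, which make breaks but leave them unresected. A brighter nucleus thus need not contain more resected DNA.

Inspect the images before measuring intensity. Co-stain for Zip1, conceal the genotypes, and classify at least 100 Zip1-positive nuclei of matched stage per strain. Report the proportion bearing clumps separately from foci and tracks, with a parallel rad50S preparation to reveal staining that is independent of resection. If clumps are rare, ordinary scoring needs no correction.

If they are common, turn to the DNA. In dmc1Δ rad51Δ cells, long tracts inactivate restriction sites near a hotspot such as CCT6, creating Southern bands above the parental fragment. Express these as a proportion of lane signal and remove the 0 h baseline. Assay break formation as well, and judge resection from these two physical measurements together.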